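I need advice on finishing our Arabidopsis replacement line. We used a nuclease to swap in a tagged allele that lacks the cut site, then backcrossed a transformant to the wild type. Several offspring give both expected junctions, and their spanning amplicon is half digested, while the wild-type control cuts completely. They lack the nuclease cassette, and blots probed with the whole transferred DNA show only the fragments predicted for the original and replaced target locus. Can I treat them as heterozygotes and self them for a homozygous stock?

Yes, you can read them as ordinary heterozygotes. A half-cut amplicon with a correct junction is unreliable in primary transformants, where recombined donor may sit elsewhere in the genome or the changes may miss the germline. At that stage, with a donor able to recreate the junction, I would favour fully resistant plants.

Your plants have already inherited the allele through a cross, and the blots place the donor sequence at the target with no extra copies. They also received an intact allele from the wild-type parent and carry no nuclease to cut it. Half digestion is exactly right, and there is no reason to look for resistant plants in this generation.

Self each plant and genotype about twelve seedlings. A quarter should be homozygous, so the chance of finding at least one is 1 − 0.75^12, or 97%. Keep seedlings that retain the junctions and give no product in a PCR specific to the original allele. Sequence a long-range product across both ends as a final check, then collect their seed.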